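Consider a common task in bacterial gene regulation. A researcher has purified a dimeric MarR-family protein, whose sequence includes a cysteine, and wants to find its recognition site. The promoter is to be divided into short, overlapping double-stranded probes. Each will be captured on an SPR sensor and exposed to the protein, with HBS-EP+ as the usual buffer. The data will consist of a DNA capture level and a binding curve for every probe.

A tiled screen locates a site by the contrast between probes that bind and probes that do not. Oxidation can erase that contrast: a cysteine-containing repressor may give strong signals along the entire promoter and reveal its operator only when reduced. Since HBS-EP+ contains no reductant, the routine screen can make a selective protein appear indiscriminate. How widely this occurs among regulators is not known, so the procedure combines a precaution with a diagnostic comparison.

**Prepare the buffers.** Add fresh DTT to 1 mM in both the running buffer and the buffer used to dilute the protein. Do this from the first screen, even if there is only one cysteine. Purification with 1 mM TCEP is acceptable, but should not be relied on in place of this step. A protein that lacks cysteine, or already gives discrete sites in plain buffer, can follow the usual protocol.

**Collect the curves.** Test each probe with 10, 100 and 1,000 nM protein. Use a flow of 50 µL/min, with 60 seconds for binding and another 60 for dissociation. The highest concentration is needed because a true site can have a KD of several hundred nanomolar.

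**Normalize.** Subtract the reference signal and take a reading late in the binding phase. Assuming one dimer per probe, calculate:

Rmax = captured DNA response × (dimer mass/probe mass) × 0.78

%Rmax = 100 × response/Rmax

**Investigate a screen in which everything binds.** Repeat the probe series with and without DTT, using a single protein batch. If discrete sites emerge with DTT, map in that condition. If all probes still bind, try lower protein concentrations, more salt or competitor DNA, and examine the sample for aggregation. If none binds with DTT, raise the concentration and consider whether binding requires oxidation. When a comparison is impossible, use DTT.

**Locate the site.** Align the positive probes and take the sequence they share as the candidate operator.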